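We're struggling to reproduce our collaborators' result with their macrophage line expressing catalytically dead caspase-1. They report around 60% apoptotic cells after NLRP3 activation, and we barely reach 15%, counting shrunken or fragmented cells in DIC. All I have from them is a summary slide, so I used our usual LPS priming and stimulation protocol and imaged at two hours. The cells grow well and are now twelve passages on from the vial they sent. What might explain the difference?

Most likely you're looking too early. Without caspase-1 activity, ASC engages caspase-8, and the resulting apoptosis is slower than pyroptosis, so 15% at two hours could well become 60% by six. I'd consider the causes in this order.

1. Their time point may be later. Image every 10 to 15 minutes for eight hours, with a final look the next morning. A steady climb toward 60% would settle it.
2. They may be measuring something different. Annexin V or a caspase reporter can count cells that look unremarkable in DIC, and dying cells detach and leave your focal plane. Add a caspase-3/7 reporter and PI, count cells that turn positive before PI enters, avoid washes and divide by the starting cell count. For flow, pool floating and attached cells.
3. If you use nigericin, it may hide the shape you're counting. Macrophages unable to pyroptose can look swollen despite active apoptotic caspases, probably through its osmotic effects. This varies between labs and may not apply to your line, so compare it with 5 mM ATP and blot for cleaved caspases 3 and 8. If both give cleavage but only ATP gives shrinkage and fragmentation, use ATP for DIC scoring. Include ATP plus the NLRP3 inhibitor MCC950, since ATP itself causes transient blebbing.
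4. Your protocol may activate fewer cells in this line. Stain for ASC specks an hour after stimulation. Plenty of specks points back to timing or scoring, whereas few means activation is the problem. In that case, try 100 to 1,000 ng/mL LPS for three to four hours and 5 to 20 µM nigericin, judging by specks, with wild-type cells to verify the reagents.
5. The line may have drifted. Twelve passages isn't excessive, but cells can lose ASC or transgene expression while growing perfectly well. If specks stay scarce, thaw your earliest vial, compare NLRP3, ASC and caspase-1 by blot, check whether selection was required and test for mycoplasma.

One time course with both triggers, the dyes and parallel wells fixed for specks tests the first four together. Include LPS alone for background and 1 µM staurosporine to confirm that your scoring detects apoptosis.

Before running it, email them for the stimulus, doses, timing, medium, cell density and exact definition of apoptotic behind that slide. Ask for a raw image or flow plot too, since scoring their data your way may explain the gap immediately. If it persists under their exact protocol, request a fresh vial and aliquots of their reagents and compare them with yours side by side.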